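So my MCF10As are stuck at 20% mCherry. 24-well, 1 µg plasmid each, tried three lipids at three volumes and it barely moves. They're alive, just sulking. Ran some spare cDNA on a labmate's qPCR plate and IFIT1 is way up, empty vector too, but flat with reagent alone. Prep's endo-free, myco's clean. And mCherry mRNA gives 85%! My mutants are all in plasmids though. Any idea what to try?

Your cells are most likely sensing the plasmid DNA through cGAS-STING, which is functional in MCF10A. IFIT1 induction by empty vector but not reagent fits that, and the resulting interferon response can suppress expression. The mRNA result shows that lipid delivery works, although mRNA also skips nuclear entry, which could be a second bottleneck.

I'd try these in order:

1. Cut the DNA hard. In cells that sense it strongly, a tenth of the dose can give more positive cells, probably by provoking less interferon, though the gain isn't certain in MCF10A. Try 50, 100, 250 and 500 ng, keeping your best lipid at its current volume. Don't top up with carrier DNA, which is sensed too. Change the medium after 4 to 6 hours.
2. Block the response briefly. Try the STING inhibitor H-151 at about 1 µM or, separately, ruxolitinib at 1 µM to block interferon signalling. Add them an hour or two beforehand and keep them on through the medium change. BX795 also works on this pathway but hits more unrelated kinases.
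3. Keep the cells dividing, since plasmid mostly enters the nucleus at mitosis. Transfect at 50 to 60% confluence in complete medium with fresh EGF.

One experiment should sort this out. Cross the DNA doses, including your current one, with DMSO and each inhibitor, then read IFNL1 and IFIT1 at 24 hours and mCherry percentage, brightness and viability at 48. Use IFNL1 to compare doses, since IFIT1 can stay high even with little DNA, and IFIT1 to check the inhibitors. If the response falls and mCherry rises, sensing was probably limiting, so take the lowest dose on the plateau. If both transcripts fall but mCherry stays put, suspect nuclear entry and try nucleofection.

Your mutants aren't stuck in plasmids, either. PCR each coding sequence with a T7 promoter on the forward primer, keeping the Kozak sequence, and make capped, polyadenylated mRNA with N1-methylpseudouridine to limit RNA sensing. That takes a couple of days without cloning and would be my choice for assays lasting up to two or three days. For longer experiments, make lentiviral pools.

If your readout involves growth, survival or inflammatory signalling, I'd go straight to mRNA or lentivirus, because both the interferon response and the inhibitors could muddy it.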